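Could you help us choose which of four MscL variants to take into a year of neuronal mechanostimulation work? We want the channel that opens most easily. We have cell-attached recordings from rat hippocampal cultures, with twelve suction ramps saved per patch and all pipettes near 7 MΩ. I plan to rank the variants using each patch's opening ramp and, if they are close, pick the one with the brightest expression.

Rescore all twelve ramps before choosing, because a tie on ramp one could cost you your best channel. Initial responses are often partial, consisting of small, noisy bursts that begin at much the same pressure across variants. Sensitization can remain hidden until repetition brings out full responses, with larger, cleaner currents that shut abruptly on release.

Have someone sort the traces by shape without seeing variant or pressure, dropping any that fail to recover to baseline. Read the pressure at current onset and calculate separate partial and full means for each patch. Rank on the full means, counting each cell once. Never fill a gap with a partial value.

This behavior has been characterized for very few constructs, so confirm your ranking in excised patches. Also check that full thresholds plateau and that reporter-only cells stay quiet through twelve ramps.

Keep partial thresholds, cycles to conversion and the fraction never converting beside the ranking. If your eventual stimulus reaches undisturbed neurons only once, early responses may predict its effect better.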